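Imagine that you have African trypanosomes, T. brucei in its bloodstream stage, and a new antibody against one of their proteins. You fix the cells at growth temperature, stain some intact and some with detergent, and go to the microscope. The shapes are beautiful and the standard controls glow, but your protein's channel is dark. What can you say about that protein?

You can say very little so far. These cells wear a dense layer of variant surface glycoprotein, or VSG, with shorter proteins underneath. We think that formaldehyde ties warm, jostling VSG molecules into a continuous roof. Detergent takes away lipids, and the roof is protein, so it stays. Your VSG and tubulin antibodies still find their targets, which is why nothing looked wrong.

Remember the order: chill, wash, then fix. Flood the cells with five volumes of ice-cold PBS at pH 7.5, containing 10 mM glucose and 40 mM sucrose. Spin at four degrees, wash, and resuspend cold. Only now add an equal volume of cold 6% paraformaldehyde, and give it ten minutes at zero. This appears to lock the coat with its gaps open.

Will that rescue your protein? The evidence is limited to images of GPI-PLC and ISG-70, so you must check. Try both temperatures, with and without 0.1% Triton, at one exposure, and include ISG-70 as your control for access beneath the coat.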